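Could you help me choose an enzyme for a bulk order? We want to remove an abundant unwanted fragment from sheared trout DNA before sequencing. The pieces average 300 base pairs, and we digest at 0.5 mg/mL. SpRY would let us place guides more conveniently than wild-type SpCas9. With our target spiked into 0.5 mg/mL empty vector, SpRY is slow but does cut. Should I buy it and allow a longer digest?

Your test background was plasmid, whereas your samples contain concentrated, sheared genomic DNA. Matching their masses does not match their inhibition. Near your dose, SpRY may make no detectable product, and wild-type may start briskly but stall with most target intact. Those expectations rest on sheared salmon sperm DNA, so check your own material before ordering.

1. Determine each enzyme's active fraction from the endpoint of an equimolar reaction with target.
2. Mix 10 nM labelled target with trout DNA at 0, 0.01, 0.05, 0.2 and 0.5 mg/mL. Make a separate vector series.
3. Start with 100 nM ribonucleoprotein and quench aliquots from ten seconds to two hours.
4. Fit the fraction of total target cut to one or two exponentials, leaving amplitudes free. Record flat traces as below detection.
5. Repeat with another guide.

Base the purchase chiefly on the plateau in trout DNA, because whatever remains uncut reaches your sequencer. If cutting stalls or never starts, dilute the DNA before trying longer digests. Choose SpRY only if it removes enough target at a concentration you can work with.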